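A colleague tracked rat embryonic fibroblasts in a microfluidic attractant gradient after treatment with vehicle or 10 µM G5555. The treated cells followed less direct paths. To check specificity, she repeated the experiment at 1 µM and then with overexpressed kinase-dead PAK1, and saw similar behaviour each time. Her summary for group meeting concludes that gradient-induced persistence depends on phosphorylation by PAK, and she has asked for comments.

Add PI3K co-inhibition before drawing that conclusion. Both doses and the mutant supply inactive PAK, which apparently accumulates as a scaffold and can mask directional cues by overdriving PI3K.

Since labs disagree about this, first examine phospho-AKT and cortactin rings in these cells. Next, track vehicle, G5555, 10 µM LY294002 and combined treatments, with and without the gradient, confirming that each drug works. If LY294002 alone abolishes the response, the test is uninformative. Otherwise, rescue shows that persistence can arise without PAK catalysis, while a deficit relative to LY294002 alone supports her claim.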